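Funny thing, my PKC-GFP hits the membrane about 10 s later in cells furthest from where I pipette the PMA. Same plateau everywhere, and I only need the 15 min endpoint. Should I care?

No, not for a 15 minute endpoint. The PMA simply takes a little longer to reach the distant cells. Ten seconds is about 1% of your incubation, and the matching plateau shows that they catch up, so carry on as you are.

If you ever want onset times or rates, add the PMA as an equal volume of prewarmed 2x solution so that it reaches all the cells at nearly the same time.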